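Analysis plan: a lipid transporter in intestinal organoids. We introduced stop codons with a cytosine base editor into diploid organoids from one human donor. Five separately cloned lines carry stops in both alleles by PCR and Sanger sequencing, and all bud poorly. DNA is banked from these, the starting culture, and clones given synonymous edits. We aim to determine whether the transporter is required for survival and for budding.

Before interpreting either outcome, we will sequence all banked genomes. At the starting culture's heterozygous positions, we will chart alternate/total reads along each chromosome, scoring sustained shifts from 0.5 to 0 or 1 as loss of heterozygosity (LOH).

Replication cannot replace this check, because a harmful knockout may spare only cells with LOH, which local genotyping overlooks. Comparable LOH in synonymous clones will implicate the procedure, whereas knockout-specific LOH will suggest selection.

Should every knockout carry large tracts, we will report viability in that background only, with essentiality unresolved and the budding defect confounded.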